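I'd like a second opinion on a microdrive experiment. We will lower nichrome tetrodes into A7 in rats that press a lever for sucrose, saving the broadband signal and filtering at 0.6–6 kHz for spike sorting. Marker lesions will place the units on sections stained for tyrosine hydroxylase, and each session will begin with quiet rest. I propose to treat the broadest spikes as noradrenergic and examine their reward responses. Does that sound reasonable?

Check that rule first. With glass electrodes and a 0.3–3 kHz filter, putative noradrenergic cells in rat A7 overlap other cells in width and usually show no notch. What distinguishes them is a trough that is late relative to the first phase. Electrodes and filters reshape spikes, so this may not carry over to tetrodes, but if it does, your broad group will be a mixture.

Filter every unit identically and average it on its largest channel, main peak up. Measure two times from onset, one to the baseline crossing after the peak and one to the next trough. Plot the distributions of trough time and of trough time divided by crossing time. Then color in the units that sit among stained neurons and tick along at about 1 Hz while awake.

With reward responses hidden, see which measure sets those units apart. Take the ratio if it wins, using your own gap instead of importing the glass-electrode cutoff of 1.7. Keep width if it does as well. Require the stained location either way, and if both measures fail, classify by anatomy and firing.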